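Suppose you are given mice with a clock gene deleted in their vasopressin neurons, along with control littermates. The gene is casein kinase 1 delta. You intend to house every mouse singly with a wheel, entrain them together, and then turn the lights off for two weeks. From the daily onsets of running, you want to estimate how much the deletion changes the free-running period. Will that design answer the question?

Some of you will be thinking of Bmal1. In one line lacking that gene in these same neurons, most mice lose a detectable wheel rhythm some 10 to 20 days into darkness, yet most seem to retain a weak rhythm under motion sensors. The reason for the discrepancy remains open, and laboratories don't all see the same thing. Before calling such a line arrhythmic, you would check your own animals for at least four weeks, with and without wheels, scoring identical late windows.

But look at which gene we deleted. Mice lacking casein kinase 1 delta in vasopressin neurons are robustly rhythmic. Their period is longer by a little under an hour, and either wheels or motion sensors will show it against controls recorded the same way. We are timing a strong rhythm, and our controls have wheels too.

So fit a line through each animal's onsets, obtain the period from its slope, and compare the genotypes. Run the two-week wheel experiment as designed.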